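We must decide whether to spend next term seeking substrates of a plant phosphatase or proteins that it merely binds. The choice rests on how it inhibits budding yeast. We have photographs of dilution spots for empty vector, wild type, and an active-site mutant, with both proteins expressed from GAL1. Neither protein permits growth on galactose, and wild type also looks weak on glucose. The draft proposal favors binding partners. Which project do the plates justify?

The choice follows from what a spot measures. In a simple model, the activity in a cell is E × a, where E is enzyme abundance and a is activity per molecule. Growth fails above a threshold T. The mutant has activity E × a × r, where r is small but possibly above zero.

At equal abundance, the strains separate only when

E × a × r < T < E × a.

Glucose leaves E above zero because GAL1 leaks, so a potent enzyme can already satisfy this condition. Galactose raises E by orders of magnitude and can carry both proteins past T. Equal failure there is thus compatible with entirely catalytic inhibition, and glucose may be the only informative plate.

The procedure follows from finding that window.

1. Keep fresh, independent transformants in selective glucose medium, noting scarce or small wild-type colonies. Raffinose relieves repression and may select suppressors.
2. Adjust cultures to an OD600 of 1.0, since growth on glucose cannot verify loading, and dilute in fivefold steps.
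3. Spot 4 µL of all three strains on selective glucose and galactose plates. Incubate at 30°C for three to five days.
4. Score glucose first, against its own vector row. A gap of k steps means roughly a 5^k-fold difference.
5. Conclude from the plate where the mutant grows and wild type is inhibited. If both grow normally on glucose, use galactose. If both then fail, try intermediate expression with a titratable promoter. If both fail on glucose, lower copy number or promoter strength.
6. Confirm mutant protein after brief induction.

A reproducible glucose defect confined to wild type favors the substrate project. The model rests on limited qualitative evidence, however, and excess mutant could also harm cells noncatalytically. Measure its activity in vitro, or add a second active-site substitution. Restored galactose growth at similar protein levels would implicate residual catalysis.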